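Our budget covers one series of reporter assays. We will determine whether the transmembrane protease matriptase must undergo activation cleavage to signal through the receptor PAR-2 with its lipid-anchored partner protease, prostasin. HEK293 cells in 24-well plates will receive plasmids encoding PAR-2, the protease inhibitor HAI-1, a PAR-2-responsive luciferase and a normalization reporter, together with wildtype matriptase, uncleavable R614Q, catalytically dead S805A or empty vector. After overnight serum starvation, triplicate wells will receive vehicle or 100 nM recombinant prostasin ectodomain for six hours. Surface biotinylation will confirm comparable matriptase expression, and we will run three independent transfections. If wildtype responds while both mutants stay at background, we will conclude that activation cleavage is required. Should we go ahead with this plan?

Matriptase first has to reach the surface, so could a mutant look inactive merely because it is trapped inside? HAI-1 supports its trafficking, and biotinylation will reveal any shortfall. That is covered. Could prostasin cleave PAR-2 directly, or bring a contaminating protease with it? Either would light up the empty-vector wells, so I can dismiss that too.

What happens to the prostasin once it is pipetted in? The question concerns a lipid-anchored partner, but the ectodomain has no anchor and disperses through the medium. At 100 nM there are about sixty molecules per cubic micrometre, so a layer ten nanometres deep above the membrane holds only 0.6 per square micrometre. Anchored prostasin at an illustrative hundred copies per square micrometre would be over a hundred times more concentrated there. It would also be oriented beside matriptase and could meet it during secretion.

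Would that loss affect wildtype and R614Q equally? Probably not. Wildtype needs only a brief encounter, because cleavage is irreversible and activated matriptase can activate more of itself. R614Q cannot amplify anything that way, but it retains its catalytic serine, and matriptase zymogen has weak intrinsic activity. Signalling through that activity could require sustained contact with prostasin in the same membrane. Wildtype could therefore respond while both mutants stay silent, even if cleavage is dispensable with the natural partner.

Could HAI-1 simply soak up the added enzyme? Half a millilitre contains about thirty trillion prostasin molecules, against perhaps a few hundred billion inhibitors on the cells, so bulk depletion is unlikely.

I would change the plan before spending the budget. The missing anchor poses a substantial risk of a false requirement, although I cannot be sure that R614Q will signal. Within the same series, add cotransfected full-length, anchored prostasin across all four matriptase conditions, keeping the soluble arm for comparison. Conclude that cleavage is required in these cells only if R614Q also stays at background with anchored prostasin while wildtype responds.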